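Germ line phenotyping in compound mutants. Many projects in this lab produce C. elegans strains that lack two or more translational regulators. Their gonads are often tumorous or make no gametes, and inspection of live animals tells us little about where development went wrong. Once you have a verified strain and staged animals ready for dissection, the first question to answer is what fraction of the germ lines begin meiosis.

The customary test requires HIM-3 staining, but removing RNA regulators can abolish that signal without preventing entry. In gld-1 gls-1, it would suggest a complete block although the germ lines do enter meiosis. Evidence is limited to one allele combination, so check each new strain.

1. About 24 hours after mid-L4, stain for phospho-SUN-1, REC-8 and DNA. Use a phospho-specific antibody, because premeiotic cells also contain SUN-1.
2. Test HIM-3 too in new strains, since related genotypes predict its behavior poorly.
3. Include wild type to check the antibodies, GLH-2 to check penetration, and gld-3 nos-3 as a negative control. Avoid gld-2 gld-1, which often shows some entry.
4. Call entry where nucleoplasmic REC-8 drops, crescents appear and nuclear envelopes carry phospho-SUN-1, even without HIM-3. Require a region of such nuclei, because single dividing cells can stain.
5. Call a negative only when nucleoplasmic REC-8 persists throughout without meiotic shapes or markers, because one missing signal is inconclusive.
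6. Report the fraction and the markers. Claim entry alone, since cells may later abandon meiosis.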